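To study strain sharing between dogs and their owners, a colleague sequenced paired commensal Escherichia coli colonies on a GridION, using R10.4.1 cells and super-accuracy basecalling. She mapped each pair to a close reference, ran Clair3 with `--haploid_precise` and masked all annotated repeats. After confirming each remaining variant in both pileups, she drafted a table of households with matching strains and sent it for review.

Every position she confirmed was nominated by Clair3 alone. Her haploid setting removes calls labelled heterozygous, including some true SNPs with strong support. One lost from the dog's isolate and absent from the owner's would never be inspected, making the pair look closer. Her repeat mask can hide further differences.

She should add PACU or BCFtools, filtering each caller on its own score distribution and a frequency near 0.8. She should then recount both isolates at all sites from either caller, using N unless both strands show a clear majority. Running Clair3 without the haploid setting will help explain discrepancies, but a heterozygous call deserves reinstatement only with backing from the second caller and counts. Taking them all does more harm than good. Repeats with unique alignments and normal coverage should return.

Mapping remains a sensible default, though marginal households need checking with polished assemblies. Since the combined procedure lacks a benchmark, she should test both routes against Illumina reads from a few pairs.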